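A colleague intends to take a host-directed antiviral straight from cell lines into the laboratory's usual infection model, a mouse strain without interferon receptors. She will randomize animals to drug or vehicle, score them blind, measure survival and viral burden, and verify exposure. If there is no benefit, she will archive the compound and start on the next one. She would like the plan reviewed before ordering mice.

The animal design is sound, but the decision to archive needs one more piece of evidence: that the compound works in cells from this strain. Randomization, blinding and exposure measurements cannot supply it. Trifluoperazine gives dengue-infected AG129 mice no survival benefit, and it is also inactive in their macrophages at a concentration that inhibits the virus in wild-type macrophages. Her compound may or may not behave that way, and the present plan would not reveal which.

She should first grow bone marrow-derived macrophages from the model strain and from wild-type mice, infect them in parallel, and apply drug or vehicle. She should measure viral RNA and infectious titer, judging each strain against its own vehicle wells and confirming that the cells survive and the virus multiplies.

A response confined to wild-type cells would leave efficacy unresolved, supporting neither archiving nor advancement. The next experiment would then belong in an interferon-competent system. A response in the deficient cells would let her proceed as written. I recommend holding the mouse order until this comparison is done.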